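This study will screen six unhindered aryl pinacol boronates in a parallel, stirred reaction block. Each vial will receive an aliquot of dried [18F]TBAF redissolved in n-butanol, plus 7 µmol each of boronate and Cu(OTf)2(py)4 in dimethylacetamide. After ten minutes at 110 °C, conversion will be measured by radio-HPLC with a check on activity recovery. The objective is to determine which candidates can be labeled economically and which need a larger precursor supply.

No candidate will be classed as needing more precursor until addition order has been tested. In the primary arm, fluoride and copper will stir together for 5 minutes at room temperature before boronate is dispensed. Control vials will receive everything together. Simultaneous dispensing is convenient, but can forfeit around half the attainable conversion and make economical candidates look costly. Since generality across substrates is uncertain, both arms will be replicated for every candidate, with means and spreads reported. Wherever pre-stirring helps, precursor requirements will be estimated from pre-stirred reactions only.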